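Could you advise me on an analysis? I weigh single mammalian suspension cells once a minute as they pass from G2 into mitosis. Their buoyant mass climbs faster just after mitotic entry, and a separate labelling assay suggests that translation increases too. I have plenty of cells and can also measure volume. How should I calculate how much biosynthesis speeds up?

Most people would divide the mitotic slope by the G2 slope and cite translation as confirmation. However, animal cells swell on entering mitosis, and incoming solutes can register as mass even while translation independently rises.

Repeat the weighing with vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, added one to four hours before mitosis and kept present. Verify that swelling is suppressed and G2 growth is preserved, and time mitotic entry independently of swelling.

Fit the last 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass. Calculate each cell's mitotic-to-G2 ratio. The mean vehicle ratio minus the mean EIPA ratio estimates the swelling-associated part.

Then compare translation in both conditions using ten-minute O-propargyl-puromycin pulses, normalising prophase cells to G2 cells in each sample. If translation is unchanged, use the inhibited mass rate as your better proxy for net biosynthesis. If it falls, you cannot separate the contributions. Evidence for this control is limited and EIPA has other effects, so keep both checks.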